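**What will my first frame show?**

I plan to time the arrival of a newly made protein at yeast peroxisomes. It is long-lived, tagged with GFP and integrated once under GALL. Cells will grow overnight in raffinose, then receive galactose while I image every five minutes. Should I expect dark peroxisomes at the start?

**Best answer**

Don't count on it. You are treating an uninduced gene as an absent one, and residual production adds up when the product lasts. Bacteriologists see an extreme case when a tetracycline switch moved from E. coli to Pseudomonas runs without inducer. Your protein can collect in peroxisomes all night, so old molecules could pass for very fast import.

GALL's weakness is no protection. Although about fiftyfold below full-length GAL1 after induction, it is leakier in raffinose, probably because it lacks half of the Gal4 site pair that Gal80 needs for complete repression. Compare single-copy versions of both in raffinose, using stable GFP and subtracting untagged cells. Expect to choose GAL1, and try a shorter galactose pulse if it makes too much.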